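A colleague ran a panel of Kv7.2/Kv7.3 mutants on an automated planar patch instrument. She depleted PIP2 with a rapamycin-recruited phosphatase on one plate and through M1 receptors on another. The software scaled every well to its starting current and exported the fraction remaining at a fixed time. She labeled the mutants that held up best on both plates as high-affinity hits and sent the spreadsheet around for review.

Review: Some hits could belong at the opposite end of the ranking, because slow PIP2 exchange could protect current on both plates, and scaling erases any starting deficit. Export raw amplitudes and capacitances, then add matched wells expressing PIP5K to boost PIP2. At saturating voltage, calculate F = mean density with PIP5K / mean density without. A normally trafficked hit with weak basal current, F above wild type and full rescue apparently requires more PIP2. Give time courses their own columns. This pattern has little precedent, so test key hits with excised-patch diC8-PIP2 curves.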